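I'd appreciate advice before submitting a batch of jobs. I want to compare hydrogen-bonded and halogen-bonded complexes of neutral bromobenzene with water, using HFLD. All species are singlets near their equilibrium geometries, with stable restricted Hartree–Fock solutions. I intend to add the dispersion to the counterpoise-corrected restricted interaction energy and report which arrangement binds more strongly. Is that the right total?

Your molecules are closed-shell and their restricted solutions are stable, which settles the choice of reference. An unrestricted Hartree–Fock (UHF) calculation would return the same determinant and the same energy.

The choice does arise when there are unpaired electrons. Dispersion then still needs a restricted determinant, but the reference energy is taken from UHF by default, with checks on spin contamination and against CCSD(T). For the radical cations of halobenzenes with water, that improves average accuracy. Neutral bromobenzene offers no such gain.

For each arrangement, take the restricted energy of the complex and subtract those of bromobenzene and water, each evaluated in the full basis of the complex. Add the dispersion from the restricted determinant. Since you want to distinguish two binding motifs, use the high-accuracy settings: TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation, with the matching pseudopotential basis on bromine if you use a pseudopotential. As a precaution, leave out pair natural orbital extrapolation.

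Your total is the right one, so submit the batch with the restricted reference.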